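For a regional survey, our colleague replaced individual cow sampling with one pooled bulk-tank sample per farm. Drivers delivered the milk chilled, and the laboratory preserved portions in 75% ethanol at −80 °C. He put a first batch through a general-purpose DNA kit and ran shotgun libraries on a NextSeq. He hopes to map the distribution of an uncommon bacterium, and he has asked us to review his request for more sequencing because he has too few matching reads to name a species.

Re-extract the reserve portions with host depletion before buying more reads. Pooling milk also pools the cows' cells, so bovine DNA can still be expected to fill most of the library. Deeper sequencing would mainly buy more of it.

The preservative is no reason to dismiss this route. Although ethanol damages membranes, bacteria can keep enough DNA through selective lysis and nuclease treatment to be detected at a few tens of cells per millilitre. That has little backing beyond one organism and kit, and losses relative to fresh milk are unknown, so he should proceed as follows.

1. Divide a few tank samples between depleted and ordinary extractions. Include unspiked milk, milk spiked before preservation, and a blank for each kit.
2. Thaw and mix 4 mL of preserved material, which represents 1 mL of milk. Centrifuge at 16,000 × g, remove the supernatant completely, and resuspend in 200 µL of PBS.
3. Carry out HostZERO depletion, then bead beat for 3 minutes at 50 Hz in a precooled mill and finish purification.
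4. Prepare TruSeq Nano libraries, using a fixed 50 µL of any extract below 2 ng/µL. Low concentrations are expected.
5. Assign reads with Kraken2 and verify the target matches with BLAST.
6. Extend depletion to the survey if target reads per million go up and stand well above the negative controls.

He can then multiply that rate by the planned millions of reads to predict his count. For identification, he should map to candidate genomes and select the one with the fewest SNPs per covered base, subsampling a known isolate's reads to learn how many are needed.

Reagents can create apparent gains in Pseudomonadaceae, Bradyrhizobiaceae, Rhizobiaceae, Burkholderiaceae and Corynebacteriaceae, so the blanks must be read first. Undepleted portions should be retained for questions about free DNA, resistance genes, Staphylococcaceae, Moraxellaceae or rare families.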